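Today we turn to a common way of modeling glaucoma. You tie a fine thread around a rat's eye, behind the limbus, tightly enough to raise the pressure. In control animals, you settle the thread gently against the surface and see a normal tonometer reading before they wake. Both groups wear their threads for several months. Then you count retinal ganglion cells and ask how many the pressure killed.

A quick comparison of those counts would probably underestimate the damage, because many of your controls may have become hypertensive too. A thread that merely lies flat seems to tighten with time, and pressure can double by the third to fifth week. We do not know why. It happens after the eye has stopped growing, and being able to slide forceps underneath does not rule it out.

So give your shams real slack. When the knot is finished, you should see space between the exposed thread and the conjunctiva. If you cannot, tie it again. The evidence is too limited to specify how much space, so photograph some pilot eyes, watch their pressure for at least five weeks, and imitate the ones that stay normal.

Then verify every control. Take awake pressures each week at the same hour, right to the end. Decide beforehand what passes, for instance at least 80% of readings below 20 mmHg, provided that suits your baselines. Keep spare rats, because some will still fail, and report those you exclude.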